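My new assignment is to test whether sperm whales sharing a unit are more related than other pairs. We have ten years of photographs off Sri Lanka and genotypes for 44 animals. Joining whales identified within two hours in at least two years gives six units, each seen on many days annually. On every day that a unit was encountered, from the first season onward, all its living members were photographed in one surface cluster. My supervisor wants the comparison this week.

Can I use these six units as they stand? A decade of records makes me pause, because the linking rule keeps every tie it ever finds. That causes trouble when sets of whales spend substantial time apart yet meet often enough to qualify, as with slowly merging units or loosely attached matrilines. In that case I would need annual networks and modularity before settling membership.

Here, though, each unit's whole membership shared a cluster on every encounter day, including the earliest, and every year is well covered. There was no observed period of separation for pooling to conceal. Daily association between living unit mates is already at its maximum, so dividing yearly networks would tell me nothing new.

I'll therefore keep the six units. I'll make one matrix of pairwise relatedness and another coded 1 for unit mates and 0 otherwise, then correlate them. Shuffling whale identities in one matrix, rows and columns together, will give the null distribution. My report will contain the permutation result and mean relatedness within and between units.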